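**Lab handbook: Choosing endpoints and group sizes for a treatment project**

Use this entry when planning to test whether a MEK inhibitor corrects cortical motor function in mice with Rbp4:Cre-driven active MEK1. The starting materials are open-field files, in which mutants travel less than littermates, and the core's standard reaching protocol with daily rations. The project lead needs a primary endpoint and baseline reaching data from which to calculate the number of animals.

1. Compare liver-to-body weight ratios in a few age-matched mutants and littermates, and test liver for recombination. The driver acts there too, and active MEK1 enlarges the organ.
2. Do not use daily rations. Even restriction that preserves 90% of weight can kill these mutants, and ordering extra animals does not fix that.
3. Give sucrose pellets at home for at least a week, then two habituation days and two shaping days, so that familiarity supports reaching.
4. Fast all groups for 2 hours, or up to 4 if healthy mice need it, before one daily 5-minute session. Short sessions sustain motivation while allowing free feeding otherwise.
5. Examine body condition daily, since liver mass may conceal wasting. Illness means stopping fasts and consulting the veterinarian.
6. Estimate variability from successes divided by attempts, among mice making at least 20 shaping reaches. Confirm that a deficit exists before sizing a rescue, because learning may be normal.
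7. Reject distance as a cortical endpoint. A systemic inhibitor might increase walking by acting on the liver.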